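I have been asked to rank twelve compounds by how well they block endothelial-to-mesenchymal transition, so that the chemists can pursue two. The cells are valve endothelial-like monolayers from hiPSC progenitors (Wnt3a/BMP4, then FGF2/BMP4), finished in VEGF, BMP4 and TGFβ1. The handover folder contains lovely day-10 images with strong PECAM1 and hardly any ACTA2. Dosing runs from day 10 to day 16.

My score will be (induced − treated)/(induced − uninduced), so everything depends on the uninduced wells at day 16. The folder tells me nothing about those. Cells raised with BMP4 and TGFβ1 can stain beautifully and then turn mesenchymal unprompted. My denominator would shrink, and I might hand the chemists noise.

With no proof that this batch holds, I should rederive it. I'll seed day-4 progenitors at 100,000/cm² on Matrigel, with 10 µM Y27632 for the first day, and specify in E6 with only VEGF-165 at 100 ng/mL, fed every other day. Controls will stay on that full dose. From day 10, induced wells will get 100 ng/mL FGF2 and 50 ng/mL TGFβ1 instead.

Will our line cooperate? The evidence covers a single line, and experience elsewhere is mixed, so I'll run a compound-free plate first. I want day-16 controls that match day 10 in cobblestone shape, PECAM1 and nuclear NFATC1, without much extra COL1A1 or POSTN. ACTA2 should mark roughly 15% of controls and half of induced cells. Then I can start ranking.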